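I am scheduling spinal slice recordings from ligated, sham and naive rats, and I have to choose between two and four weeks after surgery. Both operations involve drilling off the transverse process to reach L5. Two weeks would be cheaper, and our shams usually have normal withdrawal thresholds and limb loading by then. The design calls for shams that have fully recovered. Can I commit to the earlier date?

First check their responses above threshold. At two weeks, the operated-side paw can still overreact to painful pressure, which neither of your measures captures. Not every lab finds this, so let your own rats decide.

Test all groups preoperatively and on day 14, applying filaments from about 0.008 to 100 g five times each to both hind paws. Assign 0 to 4 for no reaction, slight contraction, withdrawal, moving away, and licking or biting, respectively.

For each paw, find where the preoperative mean reaches 1.2. From that fixed force to the strongest filament, calculate the area under max(mean score − 1.2, 0) on each day. Take the increase, counting decreases as zero but also inspecting the signed changes.

Then compare shams with naive rats, using the ligated group as a positive check. Keep the early date if the confidence interval excludes a meaningful sham excess, judged against naive retest variation. Otherwise, consider four weeks, when the excess may have faded, and repeat the assessment before recording.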